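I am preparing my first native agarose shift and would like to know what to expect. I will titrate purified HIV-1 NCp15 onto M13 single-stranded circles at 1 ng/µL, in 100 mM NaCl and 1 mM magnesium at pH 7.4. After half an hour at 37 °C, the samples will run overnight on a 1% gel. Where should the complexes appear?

With a long, pliable strand, it is worth asking whether binding will change its dimensions. A complex can overtake free DNA if the protein tightens the coil enough to offset the mass it adds and the charge it cancels. Mature NCp7 does that to dilute circles near saturation in your buffer, with smears arising separately through aggregation.

That reversal needs strong compaction, however, and you are using the precursor, NCp15. It coats the circles without drawing them in tightly, so the extra mass and reduced negative charge slow them down.

Expect an ordinary shift towards the well. Run the titration as planned, stain the gel afterwards, and score the retarded band as bound by comparison with your protein-free lane.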